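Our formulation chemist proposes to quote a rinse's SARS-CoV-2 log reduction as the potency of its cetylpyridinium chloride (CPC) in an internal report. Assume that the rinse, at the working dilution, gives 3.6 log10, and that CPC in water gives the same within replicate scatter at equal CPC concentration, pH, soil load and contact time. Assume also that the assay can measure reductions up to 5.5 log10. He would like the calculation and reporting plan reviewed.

The plan is sound. Quoting a product's result for its active goes wrong when the other ingredients change the killing. Benzoate, for example, diminishes CPC's effect on SARS-CoV-2 in vitro, and a rinse containing it can leave a hundred times as much infectious virus as CPC alone, or more. With only a product figure, he would need to test the isolated active and then the suspect excipients one by one.

Here, however, CPC in water gives the same answer under matched conditions. The agreement is informative because 3.6 log10 lies 1.9 log10 short of the assay's ceiling. Both samples leave measurable virus, so the detection limit is not forcing them to look alike. Whatever the excipients do individually, they have no detectable net effect on this estimate, and there is no shortfall to investigate.

He can finish in the normal way. First, he should confirm that the routine neutralization and cell toxicity controls meet their acceptance criteria. Second, he should calculate each replicate's reduction by taking log10 of the ratio of control titer to treated titer. Third, he should average those log reductions and give their standard deviation and the number of independent runs.

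Fourth, he should state the CPC concentration after dilution, together with the pH, soil load and contact time, since those define what the potency figure means. Finally, he should place the value for CPC in water beside the rinse value, so that readers can see the basis for the attribution.

No further ingredient testing is needed for this report. Approve the plan, and quote 3.6 log10 as the estimate for CPC under the stated conditions.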